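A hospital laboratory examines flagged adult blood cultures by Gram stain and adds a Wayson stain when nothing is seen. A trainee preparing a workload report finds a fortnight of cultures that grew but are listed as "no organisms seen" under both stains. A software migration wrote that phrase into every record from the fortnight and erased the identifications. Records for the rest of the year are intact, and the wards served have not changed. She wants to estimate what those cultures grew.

The usual approach is to apply the laboratory's overall isolate proportions to the unknown cultures, and its flaw is that it ignores how those cultures were selected. This matters when bottles are chosen because two smears really were negative. Staphylococci are seldom overlooked, whereas yeasts escape both stains much more readily and can make up about half of what remains.

Here, however, the software labelled every record, whatever the microscopist had seen. The cultures were selected by date, so visibility on a slide played no part, and the ordinary mix is the right guide.

The trainee should count each organism group in the intact records, leaving out quality control samples, and divide by the number of cultures that grew. Multiplying each fraction by the number that grew during the damaged fortnight gives the expected count for that group. If staphylococci lead during the rest of the year, they should lead here too. She should label the figures as estimates, since a fortnight's counts vary by chance, and give yeasts no extra weight.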